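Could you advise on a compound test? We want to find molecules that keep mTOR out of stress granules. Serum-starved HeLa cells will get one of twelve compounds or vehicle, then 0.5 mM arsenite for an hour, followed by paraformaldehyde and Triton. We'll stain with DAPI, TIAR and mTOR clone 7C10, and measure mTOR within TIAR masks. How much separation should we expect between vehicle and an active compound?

That depends on whether a reagent established on one population of your target also recognises the population you are scoring. When it doesn't, it returns a believable negative while appearing to work. In the cattle bacterium Mycoplasma bovirhinis, reference primers give clean, normal reads of a drug-target gene while skipping a divergent copy that carries the mutation of interest.

For you, lysosomal mTOR is the copy that reads well, and granule mTOR is the one skipped. Clone 7C10 misses it, perhaps for lack of access to its epitope. Expect little or no separation, because vehicle granules will already look empty. You could discard an effective compound as inactive.

Score granules with Santa Cruz sc-1549-R, which does show mTOR there after arsenite. If you can't obtain it, try antibodies against different epitopes on stressed cells. Before using any compounds, require enrichment in TIAR masks over adjacent cytoplasm, and confirm that mTOR knockdown removes it, as cross-reactivity remains possible. To learn whether hits also disturb the lysosomal pool, run Cell Signaling 7C10 with LAMP1 on duplicate coverslips, since both antibodies are rabbit, and compare each stain with its own vehicle control.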